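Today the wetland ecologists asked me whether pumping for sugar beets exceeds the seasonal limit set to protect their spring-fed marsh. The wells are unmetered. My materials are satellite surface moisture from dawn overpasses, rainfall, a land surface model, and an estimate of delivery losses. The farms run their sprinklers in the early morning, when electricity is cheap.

My verdict depends on irrigation depth, so I need those pumping hours. A steady supply can leave modeled soil drier on average than equal bursts, probably by evaporating more. When 0.01 cm³/cm³ can mean upward of 20% in water, that shortcut could add half and make compliant farms look excessive, while tracking weekly changes nicely.

I'll confine about 100 candidate amounts per 20-day window to the real hours, avoiding a top-heavy range. I'll inspect offsets on rainfed land and skip rescaling to an unirrigated climatology. My weights will be exp(−Σ(observed − simulated)²/(2σ²)), normalized, with σ the observation error standard deviation. Weighted mean input minus rain gives depth, and resampled states start the next window. Seasonal depth times area, plus delivery losses, gives pumping.

Reports of this effect are mixed, so I, and anyone checking me, should recover a synthetic total under both schedules and compare seasonal bias. I'll also rerun with other plausible hours. If those answers straddle the limit, I'll call the question unresolved.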